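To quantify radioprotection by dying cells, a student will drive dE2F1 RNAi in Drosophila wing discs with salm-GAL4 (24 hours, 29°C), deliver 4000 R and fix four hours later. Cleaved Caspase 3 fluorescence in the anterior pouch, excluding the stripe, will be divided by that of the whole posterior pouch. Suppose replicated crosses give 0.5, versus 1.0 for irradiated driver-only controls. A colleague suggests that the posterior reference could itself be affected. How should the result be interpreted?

Your colleague's concern depends on where the driver is expressed. The salm domain is a broad central band of the pouch that straddles the anterior–posterior boundary. Unlike a ptc stripe, it extends well into the posterior compartment. You have therefore excluded the cells killed by dE2F1 RNAi from your numerator but included them in your denominator. The driver-only controls have no such extra death.

That could easily be enough to explain the result. As a rough estimate, the band covers 40% of the posterior pouch. If RNAi plus irradiation makes its caspase signal 3.5 times that of ordinary irradiated tissue, the posterior mean becomes 0.6 + (0.4 × 3.5), or twice normal. You would get 0.5 with no anterior protection whatever, and that intensity is plausible for a band of dying cells.

Protection could also spread into the posterior cells beside the band. That would lower the denominator and push the ratio upwards, so it could hide some protection but could not produce your decrease.

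The 0.5 therefore cannot be read as a halving of apoptosis, and much or all of it probably reflects an inflated reference. Protection remains possible, but this ratio does not establish it. Mark the salm domain, exclude it from both compartments, and compare caspase signal per area in each flank directly with matching regions of irradiated controls stained and imaged together. Include unirradiated RNAi discs to measure the band's own contribution. If you want to keep a posterior reference, use ptc-GAL4, whose stripe is anterior.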